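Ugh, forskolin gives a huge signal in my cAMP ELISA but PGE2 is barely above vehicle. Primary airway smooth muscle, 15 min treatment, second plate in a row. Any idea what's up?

My bet is that the PGE2 response has largely come and gone by 15 minutes, especially if there's no phosphodiesterase inhibitor present. Airway smooth muscle has plenty of PDE4, and receptor-driven cAMP can peak within a few minutes. Forskolin drives the cyclase directly and can outrun that breakdown, so it tells you the cyclase and ELISA work but says little about the receptors. Pretreat with 0.5 mM IBMX for 15 to 30 minutes, keep it present during stimulation, and stop at about 5 minutes by aspirating and adding 0.1 M HCl, if your kit accepts it.

If you already use IBMX, suspect the PGE2 next, particularly if both plates used the same stock. It degrades in aqueous solution, so make a fresh stock in ethanol or DMSO, store aliquots at -20°C or below, and dilute just before use. A 1 µM dose should give a clear response.

The other possibility is the cells. They make their own PGE2, particularly with serum or cytokines, which can raise the baseline and desensitize the response. Try overnight serum withdrawal with 1 to 10 µM indomethacin, then wash before stimulating. Responses also vary with donor and passage.

You can sort most of this out on one plate. Run vehicle and fresh 1 µM PGE2 for 2, 5 and 15 minutes, with and without IBMX. At 5 minutes with IBMX, also include your old PGE2, 1 µM isoproterenol and forskolin. Rescue by IBMX or earlier sampling points to cAMP breakdown, while fresh beating old points to the stock. If isoproterenol works but fresh PGE2 doesn't, suspect low or desensitized EP2/EP4 receptors, and try the indomethacin, then an earlier passage or another donor.

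Before running it, look at where your vehicle and PGE2 wells fell on the standard curve. If both were near the detection limit, a real severalfold rise could be hidden, so lyse in less volume or use the kit's acetylation protocol, diluting the forskolin samples separately.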